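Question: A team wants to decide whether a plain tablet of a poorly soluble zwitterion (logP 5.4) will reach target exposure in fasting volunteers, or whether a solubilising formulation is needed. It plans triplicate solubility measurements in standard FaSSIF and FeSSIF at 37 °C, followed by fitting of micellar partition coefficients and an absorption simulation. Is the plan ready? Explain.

Model answer: The plan treats a property measured in an artificial mixture as though it belonged to the drug alone. Partitioning also depends on the receiving phase, so leaving out constituents can bias every prediction built on it.

Here the receiving micelles lack fatty acids. Should they hold more drug than intestinal micelles do, fasting exposure will be overpredicted, dependence on food understated, and an inadequate tablet accepted.

The plan needs extending, because oleic acid can approximately halve fasted solubility for this kind of molecule, while its effect in fed media can reverse with pH. Evidence is limited, so the team should compare both media with and without oleic acid and cholesterol (0.53 and 0.027 mg/mL fasted; 6.5 and 0.72 mg/mL fed). It should fit each pair separately, report both simulations, and provisionally base the formulation decision on the supplemented one.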